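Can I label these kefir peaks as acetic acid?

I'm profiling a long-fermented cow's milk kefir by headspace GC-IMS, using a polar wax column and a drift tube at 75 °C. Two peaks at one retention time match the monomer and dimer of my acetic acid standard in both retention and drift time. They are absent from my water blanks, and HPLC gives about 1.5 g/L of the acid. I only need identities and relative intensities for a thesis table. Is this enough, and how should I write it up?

Yes, you can assign them to acetic acid in the usual way.

A match like yours can mislead on a 5%-phenyl column, where the acid elutes early, close to ethyl acetate and diacetyl. On some setups those two kefir volatiles imitate its peaks while the acid itself goes undetected. Findings differ between labs, so anyone using that phase should check with all three standards and a low-yeast sample containing at least as much acid.

You are using a wax column, however. It retains acetic acid strongly, so the acid emerges long after ethyl acetate, diacetyl and ethanol. They cannot account for peaks at its retention time, and you have no reason to heat the drift tube further or find a comparison ferment.

The routine procedure is as follows.

1. Confirm that the standard and samples were run with the same flow programme and temperatures. A standard at each end of the sequence lets you check that the positions stayed stable on your instrument.

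2. Record the retention time or index and both drift times relative to the reactant ion peak. State the matching tolerances you used.

3. List the peaks as the monomer and dimer of acetic acid, counting them as one compound.

4. Integrate the same regions in every run and subtract the blank. Look at a blank following your strongest sample, since the acid can carry over.

5. Compare replicates prepared with the same sample volume and incubation conditions. Record their pH, which affects how much acid enters the headspace. Report the values as relative intensities, because IMS response is not linear over a wide range.

6. Give the HPLC concentration in its own column of the table.

In your methods section, name the stationary phase and say that acetic acid was identified by agreement of retention and drift times with an authentic standard.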